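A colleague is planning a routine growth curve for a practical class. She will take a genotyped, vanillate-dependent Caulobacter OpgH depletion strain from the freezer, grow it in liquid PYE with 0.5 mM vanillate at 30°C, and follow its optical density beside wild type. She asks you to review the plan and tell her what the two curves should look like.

These curves arise from the multiplication of cells that already have their final genotype, with vanillate keeping OpgH supplied. Under those conditions the depletion strain grows like wild type in PYE. The medium becomes a concern when such a strain is being built or given another allele, since clones can fail to be recovered in PYE yet be obtainable in M2G minimal medium. Hers is already made and verified, and she is adding nothing to it. She should expect closely matching curves and go ahead in PYE with vanillate.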